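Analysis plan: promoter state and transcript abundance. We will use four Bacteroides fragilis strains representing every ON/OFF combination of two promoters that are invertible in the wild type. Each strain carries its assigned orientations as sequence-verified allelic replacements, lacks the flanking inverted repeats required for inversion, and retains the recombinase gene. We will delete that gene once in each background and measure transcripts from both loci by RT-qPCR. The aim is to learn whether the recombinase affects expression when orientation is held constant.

The inverted repeats are absent from all four parents, so each promoter's orientation is fixed before the recombinase is touched. Every deletion mutant will inherit its parent's assigned combination.

Recovery becomes a problem when the deletion itself is what stops the switching. In B. fragilis YCH46, deleting the recombinase BF2766 freezes two promoters and can return just one combination. A study needing all four by that route should type mutants from independent lineages, then seek missing states by supplying the gene on a plasmid and curing the plasmid. Here, no combination depends on which cell happens to found a mutant line, and a restored recombinase would have no sites to act on at these promoters.

We will therefore make and confirm the deletions in the usual way. We will grow replicate cultures of each mutant beside its own parent, normalize both transcripts to stable reference genes, and calculate the mutant-to-parent log expression ratio for each locus. We will report those ratios with confidence intervals separately for all four backgrounds.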